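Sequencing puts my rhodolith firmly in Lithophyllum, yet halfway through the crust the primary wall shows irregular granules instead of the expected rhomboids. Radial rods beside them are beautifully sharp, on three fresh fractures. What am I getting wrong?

Most likely you're looking at the wrong tissue. Halfway through the crust is perithallus, where Lithophyllum's primary crystallites often look granular while the secondary rods stay crisp. Rhomboids tend to be clearest in the hypothallus, though this may not hold everywhere, so check both on one fracture. Those sharp rods largely clear your imaging.

I'd check these in order:

1. Find hypothallus. On a fracture parallel to the filaments, look for the basal cells on the substrate or, often easier in a rhodolith, prostrate cells overgrowing a buried conceptacle roof near the pore canal. Image several filament boundaries at around 30,000 to 50,000 times, looking for packed plates 0.3 to 0.4 µm across. If they're there, score them and record the tissue.

2. Check the viewing angle. Plates seen edge on or broken across can resemble rods or grains. Find a patch where the fracture has run between filaments and exposed the outside of a cell face on.

3. Confirm the layer. The lumen has its own granular lining. Trace outward from the lumen through the rods to the thin layer immediately behind them, avoiding cell corners.

Take an overview with each close-up so you can recover its position, and remember that rhodoliths can contain several species overgrowing one another. If a growth break separates your field from the tissue you sequenced, it may be another alga.

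Without hypothallus, try epithallial and meristem side walls, and record "undetermined" if they show only grains. If hypothallial walls seen face on are still granular, record them that way and compare a second verified Lithophyllum, since your species may depart from the published pattern.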